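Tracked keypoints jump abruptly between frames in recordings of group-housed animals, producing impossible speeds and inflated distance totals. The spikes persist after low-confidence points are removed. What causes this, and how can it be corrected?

The likeliest cause is identity swapping, in which a track jumps from one animal to another. Confidence filtering misses this because the network has correctly found a body part, just on the wrong individual. Watch an overlay colored by identity around ten of the largest spikes to confirm.

If whole skeletons trade places, rerun tracking with the animal count fixed and motion-based matching, then correct the remaining swaps. Persistent swapping calls for visible marks and an identity-trained model, or idtracker.ai for unmarked animals. For a fixed, marked group that stays in view, a single-animal DeepLabCut project with separate parts per individual (red_nose, blue_nose) can reduce swaps during contact because it needs no linking between frames, though single points can still stray.

If a single point leaps to a neighbor, or head and tail flip, the pose model is at fault. Label 100 to 200 of these difficult frames and retrain. If all animals jump together, check for dropped frames and calculate speed from actual timestamps. Also check that removed points aren't stored as zeros, or their gaps treated as single frame steps.

Once identities are right, calculate distance from the median position of several trunk points. Reject steps above a plausible top speed for the species, interpolate only gaps shorter than about 0.2 seconds, and apply a median filter of about five frames. Smoothing first merely turns swaps into believable false movement.

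Where identities can't be resolved, exclude those stretches and report distance per validly tracked minute, along with the fraction excluded.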